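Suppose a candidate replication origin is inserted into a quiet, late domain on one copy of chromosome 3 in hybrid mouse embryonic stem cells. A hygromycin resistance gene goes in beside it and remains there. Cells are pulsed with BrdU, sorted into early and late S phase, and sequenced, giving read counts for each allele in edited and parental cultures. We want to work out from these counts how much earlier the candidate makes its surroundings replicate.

Earlier replication puts more reads in the early fraction, raising log2(early/late). Subtracting the homolog's value, and then the parental difference between alleles, leaves the effect of everything inserted: candidate, marker and any interaction. Isolating the candidate therefore requires a marker that contributes nothing. The customary mouse PGK promoter can violate that condition by advancing timing itself. Human PGK usually satisfies it, but only with a short transcript. It follows that we should use human PGK, terminate the transcript promptly, and, because exceptions occur, confirm that a marker-only insertion gives approximately zero.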